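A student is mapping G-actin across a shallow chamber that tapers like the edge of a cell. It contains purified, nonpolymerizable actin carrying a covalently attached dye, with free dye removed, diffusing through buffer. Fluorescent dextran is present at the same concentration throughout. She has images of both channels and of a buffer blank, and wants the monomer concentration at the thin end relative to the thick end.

Divide the actin image by the dextran image after subtracting the blank from each. The reason follows from how the light is collected.

At a position with depth h and monomer concentration c, the actin signal is A = a × h × c, where a is a detection constant. Uniform dextran gives D = b × h. Thus R = A/D = (a/b) × c, and depth cancels. Taking E = R(thin)/R(thick) cancels the constants too, leaving the desired concentration ratio. Raw brightness would have confused depth with concentration.

An additional term appears when actin is detected in fixed cells with DNase I. That probe also binds filament pointed ends and mitochondria, so A = a × h × c + B. Division cannot remove B, which has to be estimated region by region in sister cells extracted before fixation.

Here the dye is attached to the actin itself, the actin cannot form filaments, and there are no organelles. B is therefore zero. Mask pixels with negligible dextran, average R at each end, and report E directly.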